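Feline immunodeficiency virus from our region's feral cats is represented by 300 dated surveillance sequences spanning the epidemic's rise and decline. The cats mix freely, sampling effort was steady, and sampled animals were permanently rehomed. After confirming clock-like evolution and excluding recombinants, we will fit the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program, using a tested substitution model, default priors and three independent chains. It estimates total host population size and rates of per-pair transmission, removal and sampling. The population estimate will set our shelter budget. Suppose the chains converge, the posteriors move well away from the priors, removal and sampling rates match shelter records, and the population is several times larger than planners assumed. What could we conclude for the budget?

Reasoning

A viral genealogy records transmission among infected cats, so uninfected animals enter the estimate only indirectly. Branching depends on the per-pair transmission rate multiplied by the number susceptible, and tripling the population while cutting that rate to a third leaves early growth unchanged. Separating them depends on reading the later slowdown as depletion of a fixed pool. Covering the decline helps, provided that reading is right.

Feral cats are not a fixed pool. The infection is lifelong and spreads over years, during which kittens arrive and uninfected adults die. If residence averaged three years, a twelve-year epidemic would see about four populations' worth of animals pass through. A closed model must fit all their infections inside one starting population, which could then exceed the number alive at any moment severalfold. The program also approximates the epidemic through piecewise rates derived from simulated trajectories, so any error in the depletion curve can shift population size and transmission in opposite directions.

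Uneven sampling, subdivision and continued transmission by sampled cats could distort the tree too, but steady effort, free mixing and permanent rehoming answer those concerns. The favourable diagnostics settle less. Convergence shows that the chains found the same posterior, and movement from the priors shows that the data were influential, although default priors can still matter along a weakly constrained direction. Matching removal and sampling rates checks how infected lineages end. All of this could hold with the population badly overestimated, although results differ between labs on whether the program itself inflates it.

The result would therefore not justify multiplying the shelter budget. It is fairly certain that these checks leave current abundance unvalidated, and inflation is a serious risk, though its size is unknown. Simulate epidemics at the planners' population size with realistic turnover, then run the identical analysis to see whether it returns a similar excess. Base the funding itself on an independent mark-resight count of cats now present, treating the genetic estimate as a reason to commission that count.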